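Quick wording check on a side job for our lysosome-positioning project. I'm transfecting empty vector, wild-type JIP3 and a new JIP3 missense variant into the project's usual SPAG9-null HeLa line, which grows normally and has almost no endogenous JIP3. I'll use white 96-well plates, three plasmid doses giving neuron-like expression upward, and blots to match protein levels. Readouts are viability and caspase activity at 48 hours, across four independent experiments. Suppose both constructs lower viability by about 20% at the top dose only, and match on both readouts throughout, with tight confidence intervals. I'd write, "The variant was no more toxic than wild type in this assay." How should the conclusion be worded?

With a 20% fall at the top dose, we have most of the viability range left, so a more toxic variant would have had room to show itself. Untransfected cells could compress that range, but if both constructs were already killing every transfected cell, we might expect some effect at the lower doses. Matched blots deal with a less abundant variant looking falsely benign, and four experiments with tight intervals make a sizeable hidden difference unlikely. Empty vector accounts for transfection stress, and white plates suit luminescent readouts.

The more telling comparison is between protein pools. SPAG9 encodes JIP4, the close relative of JIP3, so our cells have no JIP4 and almost no JIP3 of their own. Even at the lowest dose, nearly every JIP3 dimer will consist of the transfected protein alone. That is a fair test of whether the variant harms cells by itself. However, a missense variant in a dimerising motor adaptor could also act by interfering with normal JIP3, or with transport supported by JIP4, and here there is essentially none of either to disturb.

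Would that route show up anyway? The line grows normally without these proteins, so their function is already gone at no obvious cost to survival. A variant that blocks that function could therefore match wild type at every dose, however precise our measurements. We don't know that this one does, but a reader could take our sentence as evidence against it, because "in this assay" doesn't reveal what the cells lack. Naming the background fixes that without more experiments.

We can confidently write: "At matched expression in SPAG9-null HeLa cells, which lack JIP4 and have almost no endogenous JIP3, the variant and wild type had similar effects on viability and caspase activity at 48 hours, both lowering viability by about 20% at the highest dose only. This assay does not address possible toxicity through interference with normal JIP3 or JIP4."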